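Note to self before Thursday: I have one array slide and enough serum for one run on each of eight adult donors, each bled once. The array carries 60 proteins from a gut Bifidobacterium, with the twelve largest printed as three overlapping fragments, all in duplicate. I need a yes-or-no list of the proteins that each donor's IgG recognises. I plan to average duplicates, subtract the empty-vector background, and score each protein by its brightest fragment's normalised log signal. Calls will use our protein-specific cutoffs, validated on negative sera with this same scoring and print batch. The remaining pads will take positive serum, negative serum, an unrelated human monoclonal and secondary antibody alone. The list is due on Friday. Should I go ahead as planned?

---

The slide allows one run, so any flaw in the calling has to be found before Thursday. Array scoring of this kind works when each protein's score is compared with what the same score would be without specific antibody.

The brightest-fragment rule is the first place this could fail. The twelve large proteins each get three chances at a high value, and under a single shared cutoff they would collect extra false positives. Here, however, each protein has its own cutoff, validated on negative sera with the same rule, so that advantage is already built into the threshold. Averaging the fragments instead would dilute an epitope present on only one and would invalidate the cutoffs.

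The organism is the next consideration. Pathogen serology often relies on a clear division between exposed and unexposed people, whereas most adults have carried bifidobacteria. A threshold estimated from these eight donors could therefore erase responses that they all share. The plan uses previously validated cutoffs, and nothing stated suggests that the negative sera were reactive. A single bleed cannot show when a response arose, and binding cannot show which bacterium induced it, but the list claims only recognition, which includes cross-reactive IgG.

Background could also differ between donors, since adults commonly have antibodies to components of bacterial expression systems. Empty-vector subtraction addresses that. The unrelated monoclonal and secondary-only pads will expose sticky spots and binding by the detection reagent, while the positive and negative sera will show whether the run behaved normally. Using the same print batch removes the main reason for the cutoffs to have shifted.

Printed proteins may lack some native epitopes, so a negative call means no detectable binding to the printed form. That is the ordinary meaning of an array result and requires no extra work.

None of these objections gives grounds to alter the design, and confidence in it is high. The run should go ahead on Thursday as planned, with the list delivered on Friday.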